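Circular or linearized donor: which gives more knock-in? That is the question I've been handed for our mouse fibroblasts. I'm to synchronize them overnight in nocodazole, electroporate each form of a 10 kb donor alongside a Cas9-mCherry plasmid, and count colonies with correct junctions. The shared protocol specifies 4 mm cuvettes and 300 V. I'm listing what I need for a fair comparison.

A rushed comparison could call the donors equal, or pick a winner by chance, simply because too few cells lived to form colonies. At 300 V in these cuvettes, a large plasmid kills the bulk of nocodazole-pretreated cells in one mouse embryonic fibroblast line. The same line has better than 80% survival at 250 V after 15 hours of pretreatment. I should settle the pulse before comparing donors.

Since this doesn't come out alike in every lab, I'll test our cells using just one ethanol-washed mix of circular donor and Cas9 plasmid. After 15 hours in 700 ng/ml nocodazole, I'll combine detached and adherent cells and make three aliquots with equal live counts. One gets 300 V, one gets 250 V, and one stays unpulsed as the survival baseline. The next day's total of live red cells decides it.

Both donors then need the same cleanup, molar amount and pulse, so that those don't confound the comparison. I'm writing 250 V into both arms, and will restore 300 V only if it matches or beats that total.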